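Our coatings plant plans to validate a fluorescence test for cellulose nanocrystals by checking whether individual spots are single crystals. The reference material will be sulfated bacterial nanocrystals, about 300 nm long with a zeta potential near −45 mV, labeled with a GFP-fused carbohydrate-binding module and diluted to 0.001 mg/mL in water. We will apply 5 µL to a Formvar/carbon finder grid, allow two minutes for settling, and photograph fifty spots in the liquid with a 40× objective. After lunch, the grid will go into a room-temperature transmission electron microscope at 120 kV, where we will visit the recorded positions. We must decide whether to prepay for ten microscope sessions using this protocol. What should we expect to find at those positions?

The hoped-for result is one crystal at each recorded position, but that requires the crystals to stay put between imaging in liquid and imaging in vacuum.

Two minutes will not settle them. A rod this size has a diffusion coefficient of roughly 5 µm²/s, so in 120 seconds it wanders about √(4 × 5 × 120) ≈ 50 µm sideways, while gravity does almost nothing. Adsorption could hold it, but a crystal at −45 mV in water has little attraction to a carbon film that is neutral or negative. The protein label might provide some adhesion, and spots sharp enough to photograph may be attached, but neither guarantees that they will stay.

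The grid must also dry before entering the microscope. Over lunch, the receding meniscus can drag weakly attached rods, bundle them and deposit everything still suspended.

That suspended material matters. The drop contains 0.005 mL × 0.001 mg/mL = 5 ng. Assuming a crystal measures 300 × 20 × 10 nm, its volume is 6 × 10⁻¹⁷ cm³, and at 1.6 g/cm³ it weighs about 10⁻¹⁶ g. That gives 5 × 10⁻⁹ ÷ 10⁻¹⁶ = 50 million crystals. Over a grid of about 7 million µm², the average is 50 ÷ 7, or about seven per µm², although deposition will be uneven. A 40× objective resolves only about half a micrometre, so even a crystal that stayed put could be surrounded by later arrivals.

Weak contrast and beam damage could make unstained cellulose harder to see, but better imaging would not restore the original arrangement. Likewise, the finder marks recover locations on the film without identifying which particle was there.

The recorded positions will therefore most likely show a mixture of bare film, unrelated crystals and clumps formed during drying, with no dependable correspondence to the fifty spots. That failure is highly likely, although the exact pattern is uncertain. The plant should not prepay for this protocol. It should book one pilot session using a positively coated grid that is rinsed and dried before the fluorescence photographs are taken, first checking that the GFP remains visible when dry.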